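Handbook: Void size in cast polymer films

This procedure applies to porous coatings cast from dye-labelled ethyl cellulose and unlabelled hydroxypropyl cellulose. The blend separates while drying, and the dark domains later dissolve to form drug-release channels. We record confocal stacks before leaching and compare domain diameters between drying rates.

1. Examine dark domains for stranded ethyl cellulose droplets. Distance-based diameters can fall by about half around them despite correct segmentation, possibly at only one drying rate.
2. Identify bright islands completely enclosed in 3D, because genuine bridges can look isolated in a section.
3. Merge these into the dark phase on a copied mask and remeasure every film, so that diameters span the real walls.
4. Compare with hand-drawn widths that ignore droplets, because the merging has had little validation. Use those widths, identified as manual, where droplets touch walls.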